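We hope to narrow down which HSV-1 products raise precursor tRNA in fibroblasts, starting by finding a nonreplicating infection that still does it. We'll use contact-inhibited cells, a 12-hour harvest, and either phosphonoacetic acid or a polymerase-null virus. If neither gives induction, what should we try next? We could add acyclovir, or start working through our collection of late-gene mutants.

Notice that both attempts, and acyclovir too, pass through a single bottleneck. Results linked in that way can all be negative for one incidental reason. DNA repair researchers face this when two damage markers disappear although breaks remain, possibly because the pathway that displays both has stopped signalling properly.

Your bottleneck is the polymerase, and the incidental change is a steep fall in total viral RNA as templates become scarce. Acyclovir would supply a third negative, and you might then spend months among late genes, convinced that induction requires replication.

It doesn't, even though every one of those blocks prevents it. The shortage of RNA is a possible explanation, still unproven. Try an ICP4-deficient mutant next. Although arrested earlier in the life cycle, it overproduces immediate-early transcripts, and you can expect tRNA induction much like wild type. Confirm by qPCR that it isn't replicating, and check the response with another assay. Sequence all conditions with spike-ins added to equal amounts of total RNA before ribosomal depletion. Compare total viral RNA on that scale, then draw your candidates from transcripts that are higher in every inducing infection than in the polymerase-null one.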